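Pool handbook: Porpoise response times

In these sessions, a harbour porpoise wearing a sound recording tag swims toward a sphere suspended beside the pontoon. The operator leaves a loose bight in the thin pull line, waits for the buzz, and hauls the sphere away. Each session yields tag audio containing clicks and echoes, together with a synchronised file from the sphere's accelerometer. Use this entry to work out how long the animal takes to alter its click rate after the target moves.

The loose bight determines how these trials must be timed. Hauling first tightens the line and turns the sphere's attachment toward the operator, shaking the sensor with little effect on the echo. Acceleration can therefore lead the range reversal by around 100 ms, enough to roughly double a latency.

1. Haul briskly. The sphere must exceed the animal's approach speed, about 1 m/s, for the range to reverse.

2. Make an echogram, which shows what the animal could hear. Apply a 100–250 kHz bandpass, take the Hilbert envelope and cut it after each click. Plot the pieces in decibels at their click times, with column width equal to the inter-click interval and range equal to sound speed × echo delay / 2.

3. Accept only traces with a sharp V, because slow or masked turns cannot be timed well.

4. Mark the apex as time zero. This step affects the result most. Picking by eye can be good to about 10 ms, and being one click out costs only about 2.5 ms.

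5. Log pull strength from the accelerometer by removing gravity and taking the RMS over 500 ms after the first transient. Strong pulls tend to advance large responses, so label results as fast escapes. Do not integrate for position, since tilt contaminates the signal with gravity.

6. Calculate the proportion of positive interval changes in 50 ms bins from −500 to +500 ms. Latency is the first bin after zero exceeding chance. Because buzzes also change unprompted, derive chance from 1,000 random trial pairings, giving one buzz the other's delay from buzz start to apex.

7. Measure the accelerometer's lead instead of assuming it, and inspect echo strength and slope within it. Steady echoes are our only grounds for thinking that the early motion goes unnoticed. Thick lines or asymmetric targets may give earlier cues.

8. Report latency from the first slope change as well if turns are rounded or responses occur at or before zero. The apex trails the first translation and can understate latency.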